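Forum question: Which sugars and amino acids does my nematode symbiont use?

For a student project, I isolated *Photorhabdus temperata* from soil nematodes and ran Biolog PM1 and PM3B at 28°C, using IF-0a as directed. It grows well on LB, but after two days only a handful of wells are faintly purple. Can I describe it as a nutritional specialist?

Rerun the plates with ammonium-free M9 salts in place of IF-0a before calling it a specialist. IF-0a has been reported to impair both growth and respiration in *Photorhabdus*, which could leave most wells pale whatever your isolate can eat.

Make a sterile solution of 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ (pH 6.8), containing 1× Dye Mix A. Give PM1 0.05% w/v Casamino Acids, as tested relatives cannot use inorganic nitrogen. Give PM3B just 20 mM D-mannose. Suspend two-day LB colonies to 85% transmittance, dilute another hundredfold in the same mix, and pipette 100 µL per well. Follow triplicates for 48 hours against their negative controls.

The evidence is slim and concerns *P. luminescens* and *P. asymbiotica*, so confirm that it applies to your species. Put equal amounts of cells and dye into each fluid, with mannose and Casamino Acids in both. If IF-0a gives less color, the fluid is holding your isolate back.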